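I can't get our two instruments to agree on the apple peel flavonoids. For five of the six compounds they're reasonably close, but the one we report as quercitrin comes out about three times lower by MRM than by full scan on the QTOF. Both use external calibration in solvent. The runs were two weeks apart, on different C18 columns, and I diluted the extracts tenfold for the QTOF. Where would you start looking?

I'd start with the dilution. The triple quad saw ten times more extract, so my best bet is that quercitrin is being suppressed by something co-eluting, or is saturating the source or detector. Solvent calibration doesn't correct for suppression, and either problem can affect just one peak. Quercitrin is abundant in apple peel, so check whether it exceeded your top calibrator.

Run one extract on the triple quad neat and diluted 10-fold and 50-fold, with fresh calibrators. If the dilution-corrected result climbs towards the QTOF value and levels off, you have your answer, and the fix is to dilute routinely. To separate the two causes, inject a solvent standard at the concentration the QTOF implies for the neat extract. A low reading means saturation, while a correct one points to suppression.

If dilution changes nothing, suspect that the QTOF is counting something extra. Kaempferol and luteolin hexosides share quercitrin's formula, so accurate mass can't distinguish them, and they may co-elute on one column but not the other. Look at negative-mode MS/MS across the m/z 447.093 peak. Quercitrin gives 300 and 301, whereas those isomers give 284 or 285. If both sets appear, flatten the gradient or trust the MRM. Also spike in the standard to confirm that both methods integrate the right peak and that the MRM window isn't clipping it.

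The third possibility is the calibration or storage. A degraded or partly dissolved standard on the QTOF day would inflate that result, while extracts can lose analyte over two weeks, which fits only if the MRM run came second. Running the same diluted extract and fresh standards on both instruments on one day tests both. Check the standard's label too, since quercetin and isoquercitrin are easily confused with it.

If they still disagree, use standard addition on the diluted extract, or UV at about 350 nm if the peak is resolved, as an independent referee.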